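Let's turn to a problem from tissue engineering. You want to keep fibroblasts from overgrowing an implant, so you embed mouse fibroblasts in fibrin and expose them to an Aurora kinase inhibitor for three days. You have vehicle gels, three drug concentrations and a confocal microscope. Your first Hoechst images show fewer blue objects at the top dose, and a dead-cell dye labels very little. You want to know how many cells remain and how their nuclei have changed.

Aurora kinases govern mitosis, and that should make you question whether one blue object still means one cell. Fragmented nuclei inflate a count. Cells without visible nuclei drop out of it, and a dead-cell dye won't reveal them if their membranes hold. Some treatment conditions can hide about half the cells, although the evidence is narrow and you must check your own drug.

So let the body define the cell. First, stain live gels for 30 minutes in 2 µM calcein-AM and 4 µM ethidium homodimer-1, with 5 µg/mL Hoechst 33342 present for the last 8 minutes. Collect transmitted light too.

Second, and most importantly, segment calcein without starting from nuclei. Skip roundness filters, which discard thin cells. Add the ethidium-positive cells and flag bodies that appear only in transmitted light.

Third, give every body one row. Call inseparable clusters colonies, and report their number and size separately.

Fourth, segment DNA on its own. Take thresholds from background and vehicle cells at the same depth, and look at treated cells before deciding what counts as debris.

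Fifth, assign each piece to its body. Record fragment count, total nuclear size, and a label of intact, fragmented or undetectable. A body with no signal keeps its row, with nuclear size and shape left missing.

Sixth, report each gel's total, its fragmented fraction, and f, which is cells lacking detectable nuclei divided by all cells. Your nuclear measurements describe only 1 − f of the population, so show them together.

Finally, compare against blinded manual body counts in every condition. Expect f near zero with vehicle, search whole stacks for out-of-plane nuclei, and image undyed treated gels for drug fluorescence. Quenching, poor uptake or efflux could hide DNA, so confirm with lamin or another DNA dye after fixation. And remember that a green cell is not necessarily able to divide.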